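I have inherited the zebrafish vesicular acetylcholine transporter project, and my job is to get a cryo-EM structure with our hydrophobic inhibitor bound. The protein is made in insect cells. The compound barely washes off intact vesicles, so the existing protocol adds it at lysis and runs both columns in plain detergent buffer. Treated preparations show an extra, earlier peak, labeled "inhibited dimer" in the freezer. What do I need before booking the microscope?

First I need a dose after purification. Slow release from energized vesicles says little about binding in lysate or survival through two columns, so those tubes could hold empty protein. Even if a proton gradient speeds binding, purified transporter may still bind without one.

I'll start with 100 µM inhibitor, in molar excess, for two hours on ice. A tight binder may then survive one drug-free sizing run and concentration. I'll freeze grids with and without this dose, compare pocket density and conformation, and build the compound only where density supports it.

That freezer label also claims too much. Earlier elution proves neither inhibition nor dimerization, since the transporter could have caught an insect protein complex. I'll check color and gel bands, and search mass spectrometry data against the host proteome. A homogeneous partner might help alignment, in which case I'll keep both doses, test the association by colocalization and co-immunoprecipitation, and check for distortion against partner-free structures.

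The evidence for this is narrow and other labs' results are mixed, so my paired maps must decide.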